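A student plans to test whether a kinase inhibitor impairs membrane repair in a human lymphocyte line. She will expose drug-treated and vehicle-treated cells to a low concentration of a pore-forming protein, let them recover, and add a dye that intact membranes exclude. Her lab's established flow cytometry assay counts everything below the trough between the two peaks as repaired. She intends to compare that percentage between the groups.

**1. Would equal percentages clear the drug?**

They would not. In toxin-wounded mouse fibroblasts, gentle injury can give equal scores even when one line's dim peak has crept upward beneath the trough. I'd bet those cells haven't quite closed up. In lymphocytes the same trap is only a suspicion, and even the fibroblast results depend on the lab.

**2. What should she run?**

Most importantly, she should vary wound strength, using no toxin and three or four doses, each with 1 and 5 minutes of recovery. The groups need matching toxin-free backgrounds and matching calcium-free staining at a nonsaturating dose. She should then overlay the histograms and score each file at both the trough and the upper boundary of the unwounded cells.

**3. When should she alter the established assay?**

If faintly stained cells are passing as repaired, my first try would be the boundary gate. She should adopt it, or the briefer recovery, only if it repeatedly reveals a drug effect that the old settings miss. With agreeing scores and unmoved dim peaks, she should keep the lab's settings.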